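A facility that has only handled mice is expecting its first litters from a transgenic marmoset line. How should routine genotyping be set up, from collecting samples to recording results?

Your mouse PCR methods will transfer, but sampling must change because marmoset littermates exchange blood stem cells in the womb. A non-transgenic twin can therefore test positive in blood, and even in mouth swabs and untreated skin, which contain leukocytes.

Pluck 10 to 20 hairs with roots at a routine weighing at around two to four weeks, using clean forceps for each infant. Agree handling with your vet, check that your approval covers it, and return infants promptly. Identify them with dye or fur clips until they are microchipped.

Extract with a low-input column kit and run transgene qPCR against a single-copy marmoset reference gene. Include the carrier parent, an unrelated wild type, an extraction blank and water, and validate everything on adult hair before the births. Treat weak positives as unresolved. Settle those, and confirm future breeders, using fibroblasts cultured from a small skin biopsy. Freeze, thaw and reculture them for at least five days to deplete blood cells, checking that cultures from females with male littermates lack SRY. Before pairing a male, also run PCR on his sperm DNA, since sperm fluorescence may be misleading in a carrier's twin. If the founder had several insertions, design a junction PCR for each because they can segregate.

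Keep one record per animal with its ID, parents, all littermates including stillbirths, tissue, sampling date, assay, raw data and a call checked by a second person. Record expression separately from genotype, bank spare DNA, and resample at microchipping to catch swapped identities.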